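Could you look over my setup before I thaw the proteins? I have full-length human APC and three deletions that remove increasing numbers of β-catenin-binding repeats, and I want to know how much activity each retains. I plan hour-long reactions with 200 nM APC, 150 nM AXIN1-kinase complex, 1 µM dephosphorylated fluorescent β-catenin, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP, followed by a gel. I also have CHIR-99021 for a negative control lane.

Put that CHIR-99021 in every tube you intend to compare. It competes with ATP, so at 5 mM ATP a few micromolar only slows GSK3. That helps you, because at full speed the AXIN1 complex modifies so much substrate by itself that your lanes will look similar. Slowing it hurts the APC-free reaction most, and can stretch a modest APC effect to about sixfold.

1. Try 5 µM for 30 minutes, adding the drug before ATP. This optimum is not firmly established, so check 0 to 20 µM at 15, 30 and 60 minutes, with and without full-length APC and with matched DMSO.
2. In the β-catenin channel, divide everything above the di-ubiquitylated band by the lane total. Include short chains, because APC shortens chains while modifying more molecules.
3. Adopt the condition with the greatest fold stimulation, provided the APC-free signal is measurable and substrate remains.
4. Test all the proteins there on three separate occasions. Divide each deletion's gain over no APC by the full-length gain, and expect broad tiers.

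For your negative lane, leave out the AXIN1-kinase complex.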